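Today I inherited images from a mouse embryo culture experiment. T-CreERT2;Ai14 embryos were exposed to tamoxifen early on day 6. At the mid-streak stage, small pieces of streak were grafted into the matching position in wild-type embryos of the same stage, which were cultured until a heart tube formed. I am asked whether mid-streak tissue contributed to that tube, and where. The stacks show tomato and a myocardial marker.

Can I take red to mean descended from the mid-streak piece? In an intact T-CreERT2 embryo, I could not date cells from an early dose. Later arrivals at the streak express more Cre while the drug is still around, and they end up better labelled.

These hosts are wild type, though. Their cells have neither Cre nor reporter, however much T they express. Every red cell descends from the graft, whose stage was fixed when it was cut, so the hour of recombination does not affect my answer. Ordinary graft scoring will do.

I will exclude hosts that developed abnormally, outline the tube on the myocardial channel, and apply one tomato threshold throughout. Then I will confirm double-positive cells in single optical sections, map their positions along the tube, and report how many successfully grafted hosts show a contribution.

Some donor cells will have escaped recombination, so the red territory is a minimum. I will state where graft descendants lie in the tube and make no claim about chambers that have yet to form.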